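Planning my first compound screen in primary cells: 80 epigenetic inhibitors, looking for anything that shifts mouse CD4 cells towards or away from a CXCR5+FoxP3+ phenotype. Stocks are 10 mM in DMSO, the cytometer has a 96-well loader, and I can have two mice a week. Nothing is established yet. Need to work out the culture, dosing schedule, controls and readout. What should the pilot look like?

I'd spend two weeks establishing a single 3.5-day culture, then try a few compounds. Two mice should supply roughly 5 to 10 million naive CD4 cells by magnetic selection.

Seed 40,000 cells in 200 µl complete RPMI per flat-bottom well, coated with anti-CD3 and anti-CD28 (2 µg/ml each). Add TGF-β (5 ng/ml), anti-IFN-γ and anti-IL-4 (10 µg/ml each) at seeding. TGF-β induces both markers, and the cells' own IL-2 supports FoxP3 while permitting CXCR5. Added IL-2 suppresses CXCR5, while anti-IL-2 or IL-6 plus IL-21 erodes FoxP3. Aim for roughly 40% double-positives, so you can see shifts both ways. Yields may differ between labs, so titrate TGF-β in triplicate.

Next, dose eight varied inhibitors once at seeding, at 10 nM, 100 nM and 1 µM, with 0.1% DMSO throughout. Include eight scattered vehicle wells and controls without TGF-β, with IL-2 (100 U/ml), and with IL-6 plus IL-21 (20 and 25 ng/ml). Fill the edges with PBS and keep the mice separate.

Stain for viability, CD4, CXCR5 and PD-1 before fixing for FoxP3 and Bcl6. Set gates with a CXCR5 fluorescence-minus-one control and immunised lymph node. Record live counts and division dye dilution, because selective killing can mimic a hit.

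Screen all 80 at two tolerated doses once vehicle variation is below about 15% CV, then confirm hits in fresh mice. If CXCR5 stays negligible, screen for enhancers only.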